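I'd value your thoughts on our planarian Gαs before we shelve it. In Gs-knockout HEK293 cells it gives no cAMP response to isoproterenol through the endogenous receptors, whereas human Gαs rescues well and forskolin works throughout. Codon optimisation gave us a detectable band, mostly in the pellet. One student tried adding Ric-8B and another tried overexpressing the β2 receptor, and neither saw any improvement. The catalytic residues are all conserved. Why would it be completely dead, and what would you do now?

It may both fold poorly and couple weakly to the human receptor, so try Ric-8B and β2 together. Either fault could keep cAMP below detection, leaving each student's fix ineffective alone. Misfolding at 37 °C is plausible, since planarians typically live near 20 °C and conserved catalytic residues say little about stability. Incompatibility with human Gβγ or cyclase comes next.

Nematode Gαq can need both chaperone and extra receptor, but results are mixed and Gαs may differ. Check by titrating isoproterenol with neither, each and both, with matched controls lacking Gαs.

The pellet is ambiguous, though, because healthy Gαs is membrane associated. If that was a detergent-free lysate, extract with 1% dodecyl maltoside alongside human Gαs. Remaining insoluble would point to aggregation. Also check that the gene model has a complete N-terminus and that neither end is tagged.

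In the same round, make the equivalent of human Q227L, which bypasses the receptor, and compare it with wild type, empty vector and human Q227L. Run one set at 37 °C and shift another to 28 °C the morning after transfection for 24 to 48 hours, then measure cAMP with IBMX. Retry isoproterenol with Ric-8B plus β2 in the cooler cells too.

Activity only after cooling supports a folding problem. If the mutant works but isoproterenol still fails, swap in the last 5 to 13 human residues and coexpress Gβγ. If the mutant is dead at both temperatures even with Ric-8B, try Sf9 cells at 27 °C, or put the planarian tail on human Gαs if receptor preference is your real question. Failing those, I'd shelve it.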